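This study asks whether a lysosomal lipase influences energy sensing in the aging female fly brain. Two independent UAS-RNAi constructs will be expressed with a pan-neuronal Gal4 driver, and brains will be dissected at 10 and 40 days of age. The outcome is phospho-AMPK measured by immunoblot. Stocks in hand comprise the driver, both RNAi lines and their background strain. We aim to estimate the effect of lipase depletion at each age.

Among the genotypes these stocks provide, only the knockdowns actively express a hairpin. Neuronal hairpins can elevate head phospho-AMPK about two- to threefold without any fly target, so neither driver-only and undriven comparisons nor agreement between constructs would establish specificity. Evidence is limited to adult male heads, and we will therefore measure this background in female brains at both ages.

**Reference group.** We will add a driven GFP hairpin matched for background, vector, hairpin type and insertion site. Two driven hairpins against unrelated genes, plus driver-only and undriven flies, will complete the controls. Genotypes will share rearing conditions and gels, with total AMPK and a loading control measured throughout.

**Contrasts.** The primary estimate is normalized knockdown signal divided by age-matched GFP hairpin signal, tested directly and reported with a 95% confidence interval. GFP hairpin divided by driver-only will quantify the background.

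**Decision rule.** Values within the spread of control hairpins will be reported as unresolved. Values clearly above it will proceed to confirmation by neuron-specific CRISPR.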